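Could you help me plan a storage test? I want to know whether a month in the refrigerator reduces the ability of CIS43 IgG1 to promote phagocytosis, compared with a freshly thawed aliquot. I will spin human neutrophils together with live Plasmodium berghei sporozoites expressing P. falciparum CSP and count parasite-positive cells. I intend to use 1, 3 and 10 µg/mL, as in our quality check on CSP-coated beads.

Go much lower. CIS43 drives robust uptake of these parasites at 5 ng/mL, even though bead uptake is mostly gone below 100 ng/mL. Your doses could all sit on a plateau and conceal lost potency. Use beads for ranking, but choose parasite doses on parasites. Begin with the fresh aliquot at 5 ng/mL and check that it clearly outperforms a matched Fc-silent N297G control. The curve's midpoint could be above or below that dose, so next try both aliquots from 125 to 0.04 ng/mL, plus 1 µg/mL, and compare them where uptake is still rising.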